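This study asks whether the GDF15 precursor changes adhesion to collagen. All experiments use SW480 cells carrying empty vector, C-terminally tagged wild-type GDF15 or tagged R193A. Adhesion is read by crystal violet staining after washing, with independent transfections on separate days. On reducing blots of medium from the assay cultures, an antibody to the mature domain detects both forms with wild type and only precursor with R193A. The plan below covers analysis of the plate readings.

Compare R193A with empty vector within each independent transfection, and use that paired contrast as the estimate of the precursor's effect.

Such a reading fails when the host processes the mutant anyway. Caco-2 does so with R193A, possibly at a second convertase motif at residues 209–212, although that explanation is untested. This is why a new host calls for a scan of the whole precursor and a blot of its medium. Here the only host is SW480, and medium from the assay cultures themselves lacks mature protein with the mutant, while wild type shows that the antibody can detect it. No inhibitor series or second mutation is needed, and the standard analysis applies.

1. Exclude wells only for recorded technical faults, such as a pipetting failure or damaged coating, before revealing the construct labels.
2. Subtract the mean absorbance of coated, cell-free wells on the same plate. Confirm that readings lie within the linear range of the assay.
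3. Average technical wells to obtain one value per construct per transfection. The transfection is the unit of replication.
4. For each transfection, calculate d = log2(R193A absorbance/empty-vector absorbance). Pairing removes shared daily variation in washing and staining.
5. Calculate the mean of d and its 95% confidence interval as mean ± t × s/√n. Here s is the standard deviation of d, n is the number of transfections, and t has n − 1 degrees of freedom. Raise 2 to these values to report fold changes.
6. Analyze wild type against vector and mutant against wild type in the same way, applying a Holm correction to these secondary tests.
7. Plot every transfection and show the medium blots alongside.

Report a mutant-versus-vector difference as an effect of precursor expression in SW480. Describe the wild-type condition as a mixture of precursor and mature protein.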